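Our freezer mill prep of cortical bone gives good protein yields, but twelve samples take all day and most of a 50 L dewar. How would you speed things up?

I'd keep the mill and run the samples as one batch, since the time and nitrogen usually go on cooling, warming and washing vials between samples.

1. Borrow or buy enough vial sets to avoid washing mid-session. If your mill takes several small vials at once, use that capacity.
2. Clean the bone and break it into 3 to 5 mm pieces the day before, then store the loaded, dry vials at -80 °C.
3. Precool waiting vials in a covered container of liquid nitrogen or the mill's precooling chamber, so each needs only a minute or two more in the mill.
4. Try three 1 minute cycles at about 10 impacts per second, with 1 minute rests. Add a cycle if chips remain. The top rate can grind coarser in these mills, though that may not hold for bone, so compare the powders before raising the rate to save time.
5. Run back to back with the lid closed, parking finished vials on dry ice and emptying them while the next one grinds.

That should bring twelve samples down to two or three hours. First compare the short programme with your current one on a split sample, checking protein per milligram of bone and the gel pattern.

For pieces under about 100 mg, a chilled steel impact pulveriser is quick and uses little nitrogen, though the coarser powder may extract less well. If this is a weekly job, consider a mixer mill with precooled steel jars, which grinds two samples in a couple of minutes.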